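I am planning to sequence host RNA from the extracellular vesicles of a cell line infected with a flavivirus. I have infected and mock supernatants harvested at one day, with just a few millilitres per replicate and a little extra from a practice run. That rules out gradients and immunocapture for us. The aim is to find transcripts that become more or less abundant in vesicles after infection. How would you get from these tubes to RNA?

Most people would precipitate or ultracentrifuge and later filter out viral reads, but both procedures collect virions too. Their genomes consume depth, and any host RNA travelling with them passes for vesicle cargo.

Instead, exploit the vesicles' greater tolerance of heat. After clarifying (5,000 × g, 1 hour, 4°C), bring every sample, including mocks, to 1 U/mL RNase A with no detergent. Only then incubate for 1 hour at 56°C. You need both treatments, because the enzyme cannot reach a packaged genome, and warming by itself leaves some viral RNA even when nothing forms plaques. Remove denatured serum protein (3,000 × g, 15 minutes, 4°C), precipitate the supernatant with ExoQuick-TC, and put the well-drained pellet straight into strong denaturant to stop leftover RNase.

This has limited backing, from West Nile virus, so split your practice medium into untreated, heat-only and heat-plus-RNase portions under normal containment. The untreated pellet should be positive by plaque assay and RT-PCR, and the fully treated pellet negative by both. Check vesicle survival by electron microscopy, marker blots and RNA staining.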